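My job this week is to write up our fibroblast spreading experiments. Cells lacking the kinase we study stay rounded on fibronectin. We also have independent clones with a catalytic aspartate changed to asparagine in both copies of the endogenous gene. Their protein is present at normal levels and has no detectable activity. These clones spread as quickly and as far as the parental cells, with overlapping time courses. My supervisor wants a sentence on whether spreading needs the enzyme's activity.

Is one substitution enough? It would not be if the cells had stayed rounded. An inactive mutant can also lose ATP binding and a working conformation, so failure requires comparing substitutions with measured affinities. Reports of this are mixed, and I would test it for the kinase at hand.

But our mutant works, so there is no failure to explain. It also matches the parent at endogenous expression, giving no hint of a gain-of-function bypass. I will write that catalytic activity is dispensable for spreading under these conditions.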